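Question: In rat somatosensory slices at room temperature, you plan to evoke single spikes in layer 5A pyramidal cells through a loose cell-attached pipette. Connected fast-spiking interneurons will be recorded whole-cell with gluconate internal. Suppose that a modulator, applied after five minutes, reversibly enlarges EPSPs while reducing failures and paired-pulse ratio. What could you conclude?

Model answer: Electrodes contact both living partners, and a measuring device that disturbs its target can produce changes that get credited to a treatment. At this connection, whole-cell dialysis of the pyramidal cell gives just this signature, nearly doubling EPSPs over 20–30 minutes, apparently through increased release.

That artefact requires the presynaptic cytoplasm to be open to the pipette. A loose cell-attached electrode leaves the membrane intact, so the pyramidal cell is never dialysed, and no waiting period for it is needed.

The ordinary interpretation therefore stands. The modulator strengthens transmission, and the changes in failures and paired-pulse ratio suggest, without proving, a higher release probability. Quantify the effect against the five-minute baseline as planned.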